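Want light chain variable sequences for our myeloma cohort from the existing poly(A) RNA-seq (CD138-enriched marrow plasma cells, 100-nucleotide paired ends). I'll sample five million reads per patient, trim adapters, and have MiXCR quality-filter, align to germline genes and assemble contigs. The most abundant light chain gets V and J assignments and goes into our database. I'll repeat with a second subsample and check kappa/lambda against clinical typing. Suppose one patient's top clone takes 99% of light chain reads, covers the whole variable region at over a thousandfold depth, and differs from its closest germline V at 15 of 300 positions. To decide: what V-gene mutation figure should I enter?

A clone with 99% of light chain reads in CD138-enriched marrow is convincingly the myeloma clone, and full coverage means no part of the V gene has to be inferred. At over a thousandfold depth, random sequencing errors will not survive into the consensus, so the 15 differences are real.

Could some be inherited, from an allele missing from the reference? Such an allele would typically differ from its nearest listed relative at only one or two positions. That would lower the figure to roughly 4.3–4.7%, leaving the gene clearly mutated, and the usual convention is to report against the closest reference germline anyway. This much somatic hypermutation is also ordinary for myeloma, which arises from cells that have passed through a germinal centre.

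The calculation is 15 divided by 300 aligned V positions, or 0.05. Alongside the V and J assignments, enter a V-gene mutation frequency of 5.0% (15/300 nucleotides, 95.0% identity to the closest germline V).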